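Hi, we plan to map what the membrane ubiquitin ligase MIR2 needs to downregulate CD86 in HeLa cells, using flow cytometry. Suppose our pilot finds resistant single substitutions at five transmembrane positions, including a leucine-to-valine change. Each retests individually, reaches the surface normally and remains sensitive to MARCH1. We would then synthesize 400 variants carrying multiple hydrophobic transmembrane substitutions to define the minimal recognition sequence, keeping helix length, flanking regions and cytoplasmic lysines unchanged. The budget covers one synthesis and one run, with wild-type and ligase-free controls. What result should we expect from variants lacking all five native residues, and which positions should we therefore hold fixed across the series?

Individual retesting makes screening noise unlikely. Normal surface expression argues against a trafficking defect, and sensitivity to MARCH1 shows that the variants can still be ubiquitinated and removed. The five substitutions can therefore be accepted as specifically impairing the response to MIR2.

It does not follow that the five native residues are required. A substitution can remove a necessary contact, or it can introduce an obstruction where the original side chain contributed little. Leucine to valine fits either explanation: valine is smaller, but its beta branch adds bulk near the backbone and can alter helix packing. A substitution could also favor a helix orientation or self-association that hinders MIR2. The MARCH1 control cannot distinguish these cases, because the two ligases need not recognize the same features.

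If the residues supply essential contacts, variants lacking all five should be resistant. If MIR2 mainly recognizes a flanking region and merely needs a compatible helix beside it, many could remain fully sensitive. That alternative is credible here because every construct retains the native flanks, helix length and lysines.

Fixing all five positions would conceal the difference. Most of the 400 variants might be downregulated, apparently defining a five-residue recognition motif even if none of those residues were needed. Wild-type and ligase-free controls would not expose the error, and there is no second synthesis to correct it.

The pilot thus cannot predict resistance for variants lacking all five, and assuming it carries a real risk of building a false motif into the library. No transmembrane position should be fixed across the whole series. The 400 variants should retain all, some or none of the five in several hydrophobic backgrounds, including complete replacements such as polyleucine or leucine-alanine helices, with substitutions beyond those that caused resistance in the pilot.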